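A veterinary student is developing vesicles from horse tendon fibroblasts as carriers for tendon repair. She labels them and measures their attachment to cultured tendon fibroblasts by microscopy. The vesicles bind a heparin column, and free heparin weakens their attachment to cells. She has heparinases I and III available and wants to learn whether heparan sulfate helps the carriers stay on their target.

**1. What should she expect from digestion, and how should she prepare the microscope?**

Binding could move either way. Heparin carries more sulfate and binds more partners than heparan sulfate, so competition cannot establish the native chains' role. They can be a barrier, possibly by repelling vesicles or covering better sites. With fibroblasts, clearing either surface can increase binding about 2- to 2.5-fold. Her most important step is to choose gain on a digested sample, with linear detection over roughly 0.1 to 5 times control. Otherwise, saturation could conceal the increase.

**2. How should she run the experiment?**

She treats cells with heparinases I and III at 1.2 and 0.6 milliunits/mL for one hour at 37°C, adjusting until immunostaining confirms removal. She includes mock and chondroitinase ABC treatments, plus a known heparan sulfate-dependent ligand, which should lose most of its binding.

Separately, she digests labeled vesicles overnight at room temperature with half those concentrations. She repurifies digested and mock vesicles by size exclusion, verifies removal by ELISA, checks that size and brightness are unchanged, and matches counts.

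She then adds about 5 × 10^10 vesicles/mL to chilled cells for one hour at 4°C, washes, fixes, and images.

**3. How should she analyze and interpret the images?**

Using one threshold per experiment, she divides integrated fluorescence by nucleus count. Fold change is exp(mean(ln(treated/mock))) over independent paired experiments, and she t-tests the log ratios against zero. A fall supports an attachment role. A rise supports a barrier, and she should then screen immobilized matrix proteins, such as collagen I and fibronectin, and remove candidates from cells. Broad proteases cannot single out one partner.

Evidence for a barrier is narrow and inconsistent between laboratories, so she must establish the direction in her horse cells. Delivery needs its own assay, because cold binding does not measure uptake.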